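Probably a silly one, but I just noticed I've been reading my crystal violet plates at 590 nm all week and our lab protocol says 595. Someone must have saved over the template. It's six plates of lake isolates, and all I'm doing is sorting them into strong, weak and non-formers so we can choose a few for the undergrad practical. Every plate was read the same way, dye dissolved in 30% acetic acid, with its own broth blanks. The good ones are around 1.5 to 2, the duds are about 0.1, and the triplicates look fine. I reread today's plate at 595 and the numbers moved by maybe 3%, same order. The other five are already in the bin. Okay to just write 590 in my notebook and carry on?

Yes, write 590 nm and carry on. Crystal violet has a broad absorbance peak around 590, and both wavelengths are routinely used. Your plates were all read the same way, and a 3% shift won't affect choosing between isolates at 0.1 and 1.5 to 2, so there's nothing to repeat. Use the 590 readings for all six plates, note today's comparison, and reset the template to 595 for the next person.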